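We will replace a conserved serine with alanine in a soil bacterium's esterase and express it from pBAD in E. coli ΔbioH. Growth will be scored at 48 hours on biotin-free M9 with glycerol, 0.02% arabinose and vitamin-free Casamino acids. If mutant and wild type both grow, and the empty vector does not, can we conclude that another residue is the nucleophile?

That inference requires a disabling change to leave nothing behind, yet a weak remainder, multiplied enough, can do a whole job. Similarly, a high-copy plasmid built for T7 polymerase can outproduce a native gene in cells lacking that polymerase, possibly through host transcription.

Induction is the multiplier here, and the job is merely a few hundred biotin molecules per cell. A true nucleophile mutant can therefore complement, and we might wrongly dismiss the serine. Amend the protocol as follows.

1. Add biotin-free plates with 0.2% glycerol, 0.1 U/mL avidin and no arabinose.
2. Let these decide, provided that the wild type grows well and the vector fails.
3. If the mutant grows only when induced, retain the serine as a strong nucleophile candidate.
4. Compare the purified proteins at 3 to 100 nM, since instability can mimic this pattern.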